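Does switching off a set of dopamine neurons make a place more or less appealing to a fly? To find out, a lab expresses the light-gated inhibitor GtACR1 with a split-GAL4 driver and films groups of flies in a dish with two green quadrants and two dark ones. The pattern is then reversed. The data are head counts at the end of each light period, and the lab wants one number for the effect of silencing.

Reporting the raw preference would credit silencing with the flies' response to the light itself. To see why, define PI = (lit − dark)/total. Let e be the silencing effect, L the background light preference and p the positional preference. In a simple additive model, the two patterns give

PI₁ = e + L + p and PI₂ = e + L − p.

Their average is e + L. Reversal removes p, but L survives any amount of replication. If L were +0.25 and e were −0.25, real avoidance would score zero.

Isolating e requires flies that supply L alone. Cross both empty hemidrivers to the same GtACR1 stock, and interleave the offspring with experimental groups under matched retinal feeding, rearing and lighting. Then

estimated e = mean experimental PI − mean control PI.

The standard error is √(s₁²/n₁ + s₂²/n₂), with standard deviations s and independent group counts n for the two genotypes.

Empty conventional GAL4 cannot substitute, since it can appear indifferent to red light that attracts empty split-GAL4 flies. That observation has limited support and predicts nothing definite for green light, so measure L at your own settings.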